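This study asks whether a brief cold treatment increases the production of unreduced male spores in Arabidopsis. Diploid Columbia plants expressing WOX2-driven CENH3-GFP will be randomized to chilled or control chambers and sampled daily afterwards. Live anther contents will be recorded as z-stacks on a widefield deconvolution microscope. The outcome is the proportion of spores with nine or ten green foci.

On every sampling day, only late uninucleate microspores will enter the analysis, defined as enlarged, vacuolate cells with one decondensed nucleus and no doublets. Younger cells would dilute the outcome, because they lack WOX2-driven signal yet can appear labeled, carrying a centromere-like autofluorescent dot until the mid-uninucleate stage. Older pollen will be excluded because its nuclei cannot be counted reliably. As reproducibility between laboratories is uneven, we will first image untreated reporter and nontransgenic bud series identically, confirming that eligible spores show clear reporter foci and no background dot.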